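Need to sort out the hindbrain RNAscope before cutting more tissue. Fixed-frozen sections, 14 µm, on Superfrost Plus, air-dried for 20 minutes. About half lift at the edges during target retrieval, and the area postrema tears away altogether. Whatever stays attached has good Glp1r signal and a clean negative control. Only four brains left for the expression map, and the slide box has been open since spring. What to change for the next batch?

The likeliest problem is too little drying, as 20 minutes is rarely enough to hold fixed-frozen sections through near-boiling retrieval. Add a bake and post-fix, and open a fresh box of Superfrost Plus, since slides lose adhesion with exposure to humidity. The good Glp1r signal and clean negative control mean the probe and detection steps can stay as they are.

For the next batch, mount the sections flat and air-dry for one to two hours. Wash off the OCT in PBS for five minutes, bake at 60 °C for 30 to 45 minutes, and post-fix in 4% PFA for 15 minutes at 4 °C. Dehydrate through 50%, 70% and two changes of 100% ethanol, five minutes each, then dry fully. If edges lift in the PBS, bake before that wash too.

The other likely contributor is harsh retrieval, because bubbles catch the exposed edge of the area postrema. Use a steamer, or buffer held at 98 to 99 °C without bubbling, for five minutes. Lower the slides in slowly and rinse without agitation. Check a few sections under the microscope beforehand as well. If the area postrema is already cracked or folded, the damage comes from dissection or cutting, so use a fresh blade, make sure the brains have sunk in 30% sucrose, and avoid pulling the membranes off the fourth ventricle.

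Before committing the four brains, test this on spare sections, or on levels of one brain outside the map. Compare old and new slides with the revised protocol, including Ppib and dapB controls. If the tissue holds but the signal weakens, lengthen the protease step slightly to offset the extra fixation.

If sections still lift, try Superfrost Plus Gold, then a run with protease but no heat retrieval, checking how much signal that costs. Once it works, cut one brain at a time and spread the few area postrema sections across several slides, so that one failure cannot take them all.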